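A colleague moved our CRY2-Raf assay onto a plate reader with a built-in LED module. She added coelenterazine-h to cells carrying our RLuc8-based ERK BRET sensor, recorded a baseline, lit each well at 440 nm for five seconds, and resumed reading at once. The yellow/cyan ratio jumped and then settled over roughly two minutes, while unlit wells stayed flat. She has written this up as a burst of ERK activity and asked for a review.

Repeat the run with one 100 ms pulse of narrowband 490 nm light, which can still activate CRY2 while sparing the reporter. Light near 440 nm dims RLuc8/coelenterazine-h emission for up to about two minutes. Cyan falls proportionally more than yellow, so the ratio rises even without ERK activity. Unlit wells cannot expose this, and the burst is therefore unconfirmed. Because support for 490 nm comes from limited work in HeLa cells, also pulse wells containing sensor and substrate but no CRY2. Trust the response only if their ratio stays flat.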